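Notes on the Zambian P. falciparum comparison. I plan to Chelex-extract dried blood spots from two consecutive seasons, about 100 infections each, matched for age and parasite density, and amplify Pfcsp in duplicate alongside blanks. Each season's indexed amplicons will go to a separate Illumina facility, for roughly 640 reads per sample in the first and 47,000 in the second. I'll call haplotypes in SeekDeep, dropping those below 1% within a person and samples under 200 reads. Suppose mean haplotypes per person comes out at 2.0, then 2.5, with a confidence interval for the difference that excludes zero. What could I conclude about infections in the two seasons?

A roughly seventyfold difference in depth deserves a look, because missing minor clones in the first season would produce a change in this direction. However, your 1% cutoff discards most of what the deeper run could additionally detect. At 640 reads, a haplotype at 5% gives about 32 reads and one at 2% gives about 13, so both will usually be called. Losses concentrate around 1–2%, particularly in samples near 200 reads or if you require agreement between duplicates. To explain your difference, about a fifth of all second-season haplotypes would have to be ones that shallow sequencing misses. That demands a heavy pile-up just above the cutoff, so I would expect depth to explain only a small part.

The facilities also differ along with the seasons, so their sequencing errors and index misassignment need not cancel. They would, though, have to add one false haplotype above 1% in every second person. Sequencing errors are mostly handled by SeekDeep's clustering, while misassigned reads are usually around a percent or less in total and are spread over many Pfcsp haplotypes. Substantial cross-talk should also appear in your blanks. Extraction and target amplification follow the same protocol at matched parasite densities, so their biases should be similar.

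With clean blanks and concordant duplicates, you could conclude that second-season infections carried more detectable Pfcsp haplotypes, by about 0.5 per person, indicating higher multiplicity of infection among the people sampled. Downsampling the second season to the first season's depths and recalling haplotypes is a cheap confirmation, and I would expect most of the difference to remain. The counts are lower bounds on clone numbers, since clones can share a haplotype or fall below 1%. The rise is compatible with more superinfection or cotransmission, although it does not by itself establish that transmission increased.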